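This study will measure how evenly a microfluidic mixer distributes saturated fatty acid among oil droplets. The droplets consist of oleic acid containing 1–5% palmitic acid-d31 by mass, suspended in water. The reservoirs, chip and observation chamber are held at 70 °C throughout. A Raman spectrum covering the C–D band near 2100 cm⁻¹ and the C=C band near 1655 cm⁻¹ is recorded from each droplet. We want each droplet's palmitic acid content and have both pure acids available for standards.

We will calibrate with palmitic acid-d31 dissolved in oleic acid, measured at the chamber temperature. Such mixtures are poor references for droplets in palmitate-loaded cells, where ordered chains give a narrow, low-wavenumber band and DPPC-d62/DOPC standards are needed. At 70 °C, however, both acids are above their melting points. Our droplets have no ordered phase, and the standards are the same liquid as the samples, so ordinary calibration is appropriate.

1. We will weigh out standards containing 0, 1, 2, 3, 4, 5 and 6% labeled acid. Each will be prepared fresh, sealed under nitrogen to limit oxidation, and mixed at 70 °C until clear.
2. We will measure several positions in each with the optics used for the droplets, and confirm that the spectra agree.
3. We will subtract the measured background, taking care over the water band near 1640 cm⁻¹, and remove a local linear baseline from each region.
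4. We will calculate R, the C–D area over 2000–2300 cm⁻¹ divided by the C=C area. Taking this ratio largely cancels changes in laser power and sampled volume.
5. We will fit R = km + c, where m is the mass ratio of palmitic acid-d31 to oleic acid, and inspect the residuals for curvature.
6. For each droplet, we will compute m = (R − c)/k and report the mass percentage as 100m/(1 + m). Weak spectra will be excluded using a threshold set from the blank, and values outside the standards will be flagged.
7. We will emulsify a separately weighed blend and analyze it in the same way to check recovery and repeatability. An overlay will confirm that droplets and standards share the same C–D shape.

The final report will give the mean content and the spread among droplets for each mixer run. Only variation beyond that of the premixed blend will be attributed to uneven mixing.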